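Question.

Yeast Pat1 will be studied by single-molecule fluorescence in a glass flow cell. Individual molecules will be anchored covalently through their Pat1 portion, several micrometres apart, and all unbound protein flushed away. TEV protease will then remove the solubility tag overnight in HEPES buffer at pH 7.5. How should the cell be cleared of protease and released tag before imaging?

Model answer. A long incubation of a newly untagged protein resembles the cases in which molecules gather and then go on rearranging, becoming harder to separate as time passes. Free Pat1 behaves this way. It condenses below 1 µM, resists salt and glycerol, and needs more arginine to dissolve after a day than after an hour, probably because its condensates mature.

All of that requires Pat1 molecules to meet. Here each is fixed far beyond the reach of its neighbours, and none remains in solution, so there can be no condensate to age.

An ordinary wash is therefore right. Let cleavage run overnight, flush with several cell volumes of buffer, include the customary salt rinse for protease sticking to the surface, and exchange into imaging buffer.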